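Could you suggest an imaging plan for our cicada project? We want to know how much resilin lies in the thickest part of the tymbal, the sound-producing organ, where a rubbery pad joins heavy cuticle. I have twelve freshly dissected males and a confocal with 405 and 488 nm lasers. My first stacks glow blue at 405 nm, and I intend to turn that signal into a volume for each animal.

Chitinous cuticle also glows blue at 405 nm, so that volume would probably overstate the resilin. Stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Segment resilin from the dye signal, exciting at 488 nm and collecting 520–580 nm. Assign the remaining blue material (405 nm excitation, 410–465 nm emission) to cuticle.

The dye is not chemically specific, and its support comes from visual checks in froghoppers and planthoppers. Photograph your tymbals under wide-field ultraviolet before staining, and confirm that the dye marks the same regions.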